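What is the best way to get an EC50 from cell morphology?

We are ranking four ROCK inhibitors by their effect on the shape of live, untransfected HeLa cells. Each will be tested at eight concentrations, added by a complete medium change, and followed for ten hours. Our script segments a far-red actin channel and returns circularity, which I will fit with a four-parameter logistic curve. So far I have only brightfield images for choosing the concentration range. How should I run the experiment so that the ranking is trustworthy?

Stain with SiR-XActin, and leave out verapamil. This matters more than the fitting, because every curve depends on a baseline of undisturbed cells.

The usual purchase, SiR-actin, is a different compound that binds roughly a hundredfold more tightly and stabilises filaments. HeLa cells can develop aggregates and blebs after six hours in as little as 100 nM, and with verapamil they can bleb within an hour. Blebs add perimeter, which should reduce circularity (4π × area / perimeter²). Since ROCK inhibitors tend to suppress blebbing, your EC50 could partly describe the reversal of a staining artefact. Normalising to stained controls would not remove that.

1. Begin with a twelve-hour pilot, covering staining plus recording. Try 1 µM and 0.5 µM SiR-XActin alongside solvent alone, and keep the lowest dose that outlines most of the cells you can see in brightfield.
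2. Compare circularity and blebbing between those wells in brightfield, so that all are measured the same way. Look for clumps and thickened fibres in the fluorescence too.
3. Accept brief blebs at the poles in anaphase, but distrust widespread interphase blebbing or blebbing throughout mitotic rounding. Cells can divide on schedule and still be misshapen.
4. For the real plates, add the chosen dose to the medium and incubate for about two hours at 37°C. Do not wash.
5. Make up every inhibitor dilution, including the vehicle control, in medium containing that same probe concentration. Otherwise your medium change will rapidly strip the signal. With probe present, it can last more than a day.
6. Segment the cells, summarise circularity per well at a fixed time, and fit your curves.

Do not skip the pilot. The artefacts are known mainly from the developers' qualitative descriptions, nobody has given a figure for the circularity bias there, and other cell lines can respond differently.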